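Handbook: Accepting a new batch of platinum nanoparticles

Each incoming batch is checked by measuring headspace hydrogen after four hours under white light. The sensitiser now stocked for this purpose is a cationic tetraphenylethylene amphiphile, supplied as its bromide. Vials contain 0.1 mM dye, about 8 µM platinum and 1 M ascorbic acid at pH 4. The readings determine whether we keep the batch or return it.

A hasty zero could condemn good platinum when the dye is merely dissolved and inactive.

1. Titrate sodium iodide into dye in the ascorbate until emission plateaus. Concentrated ascorbate can dissolve cationic dyes, whereas charge-diffuse iodide assembles them far better than bromide.
2. Confirm particles microscopically, then use that dose throughout. Iodide still permits hydrogen evolution on platinum.
3. Prepare suspensions quickly and unheated, since annealing may cut rates about tenfold.
4. Verify the assay with trusted platinum, with and without iodide, because this guidance derives from a single, different dye family.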